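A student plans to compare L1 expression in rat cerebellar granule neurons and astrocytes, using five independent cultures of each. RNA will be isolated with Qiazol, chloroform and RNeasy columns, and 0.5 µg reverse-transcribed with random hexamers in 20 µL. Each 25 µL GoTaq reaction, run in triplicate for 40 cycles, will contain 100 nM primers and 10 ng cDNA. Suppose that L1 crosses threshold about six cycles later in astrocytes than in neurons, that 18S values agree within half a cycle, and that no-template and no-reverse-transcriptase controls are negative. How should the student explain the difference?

Six cycles corresponds to about 64-fold at near-perfect efficiency, so I would ask whether anything in the handling could delay the astrocyte reactions that much. Phenol and guanidinium from Qiazol can inhibit enzymes, as can ethanol from the column washes and components of the reverse transcription mix. However, the chloroform separation and column remove most of the extraction chemicals, and 10 ng of input represents only 0.4 µL of the reverse transcription, or 1.6% of the PCR volume. Both cell types receive the same treatment. An inhibitor would have to strike astrocyte samples across five cultures, suppressing L1 enormously while leaving 18S within half a cycle. Abundant 18S can be a somewhat forgiving control, but it would hardly conceal that. Random hexamers also prime both RNAs, and the fairly low primer concentration applies equally to both cell types.

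The other consideration is where the small astrocyte signal comes from. Your negative controls argue against genomic DNA and reagent contamination, but they cannot exclude a few residual neurons or other L1-positive cells. Neurons contributing roughly 1 to 2% of the RNA could supply all of it. That would make the true difference between the cell types larger, so it limits only the claim that astrocytes express a little L1 themselves.

Your student should explain the result as a real difference in transcript abundance. L1 is a neuronal adhesion molecule involved in granule cell migration and neurite growth, and astrocytes normally express little or none. Relative to 18S, the neuronal cultures contain roughly 60-fold more L1 mRNA, or about 45- to 90-fold allowing for the half-cycle reference difference and assuming near-100% efficiency.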